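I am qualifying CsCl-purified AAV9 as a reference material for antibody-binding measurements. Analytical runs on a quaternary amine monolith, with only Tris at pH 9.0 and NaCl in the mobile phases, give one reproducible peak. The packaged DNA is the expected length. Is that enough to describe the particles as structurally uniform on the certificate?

Certifying uniformity now could overlook capsids with externalized VP1 N-termini, which share the normal density and can hide within the main peak. Magnesium governs their resolution. Repeat the analysis with 2, 5, and 10 mM MgCl₂ in both mobile phases, looking for a later peak. AAV9 can resolve at 2 mM on a high-resolution monolith, but your column may differ. Collect any late material and test it, undenatured, with an antibody against the VP1-unique region. Report its share separately, without calling it less potent, since that is unestablished for AAV9.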